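In hierarchical, overlapping-mode decompositions of large resting-state fMRI cohorts, going from about 25 to 100–150 modes can make temporal connectivity far more similar across people and, on thinner evidence, sparser. Choosing fewer modes to make connectivity more consistent across people can therefore backfire.

One time course cannot represent several distinct signals. Coarse modes merge temporally distinct subcomponents, whereas larger fits of this kind keep the broad networks and add modes that represent most of those subcomponents better. Consistency may rise because this removes spurious edges, or because subjects shrink more strongly toward the group prior. Similarity between people does not prove accuracy.

The consistency gain holds for stochastic PROFUMO in cohorts of about 1,000 or more adults, with short or long scans. Do not assume it for small samples or other algorithms. Classic PROFUMO can eliminate all but about 40 modes, and an earlier version may fit artefacts. Use the stochastic version, although switching alone may not suffice. Survival may also depend on more subjects, modest smoothing, uniform smoothness across cortex and subcortex, and avoiding subject-level SVD reduction.

With a similar cohort, default to this procedure. Its smoothing, thresholds, penalty and selection rule are workable choices rather than proven improvements.

1. Smooth to 5 mm FWHM. Fit 100–150 modes alongside a 25-mode reference. The larger fit raises consistency, and 100 modes predict some traits better than 25, but allow four to nine days on 10 cores and 90–100 GB of memory for 150 modes.
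2. Count non-empty, non-artefactual modes at group and subject level. Treat subject-to-group map similarity below about 0.1 as noise, and above 0.99 as reversion to the prior. If few extras survive, review the conditions above or keep the smaller fit.
3. Pair maps across fits. Keep both matched and added modes, including the edges between them.
4. Compute partial correlations with a Tikhonov parameter of 0.01, then apply Fisher's transformation.
5. Compare dimensionalities by cross-validated prediction of a trait excluded from your main analysis. The most consistent fit need not predict best.

If your conclusion depends on consistency, check for shrinkage. Regress both sets of maps onto split halves of held-out subjects' data without the connectivity prior. Compare consistency and identification of individuals, for all edges and for matched modes alone. If the gain vanishes or identification worsens, disregard consistency.

About 25 modes is enough for group maps of broad networks, and an already validated predictor should keep the modes it was trained on. Otherwise, fit both scales, count the survivors, and use the dimensionality that predicts best.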